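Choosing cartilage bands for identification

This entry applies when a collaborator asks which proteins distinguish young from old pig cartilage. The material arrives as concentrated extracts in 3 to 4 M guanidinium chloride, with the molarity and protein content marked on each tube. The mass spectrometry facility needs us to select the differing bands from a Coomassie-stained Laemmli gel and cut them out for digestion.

Bands picked from a routine run could reflect salt distortion instead of age, because guanidinium precipitates SDS and disrupts stacking. Cleanup is usually avoidable.

1. Dilute all extracts to 3 M so that lanes migrate comparably.
2. Boil with 5× Laemmli buffer (four parts sample to one), and load equal protein for comparison.
3. Run at 80 V until precipitate forms and dye enters the stacker, since earlier flushing risks washing protein out.
4. Disconnect power, flush the wells and replace the running buffer to clear solids and salt.
5. Finish, stain, and excise only from even, resolved lanes.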